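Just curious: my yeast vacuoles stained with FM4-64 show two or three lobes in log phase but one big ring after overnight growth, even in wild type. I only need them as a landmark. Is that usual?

Yes, that's entirely usual. Wild-type budding yeast in log phase typically have a few vacuole lobes, which fuse into one large, round vacuole as nutrients run down and growth slows. The number of lobes also varies with strain and medium.

Either form works as a landmark, since FM4-64 outlines the vacuole membrane in both. Just compare samples at the same growth stage. For log-phase images, dilute the overnight culture to an OD600 of about 0.1 to 0.2 and give it four to five hours in fresh medium.

It also helps to mount the cells in growth medium, because water makes vacuoles swell and fuse within minutes, while high salt fragments them. Synthetic medium is best for this, as it gives much less background fluorescence than YPD.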